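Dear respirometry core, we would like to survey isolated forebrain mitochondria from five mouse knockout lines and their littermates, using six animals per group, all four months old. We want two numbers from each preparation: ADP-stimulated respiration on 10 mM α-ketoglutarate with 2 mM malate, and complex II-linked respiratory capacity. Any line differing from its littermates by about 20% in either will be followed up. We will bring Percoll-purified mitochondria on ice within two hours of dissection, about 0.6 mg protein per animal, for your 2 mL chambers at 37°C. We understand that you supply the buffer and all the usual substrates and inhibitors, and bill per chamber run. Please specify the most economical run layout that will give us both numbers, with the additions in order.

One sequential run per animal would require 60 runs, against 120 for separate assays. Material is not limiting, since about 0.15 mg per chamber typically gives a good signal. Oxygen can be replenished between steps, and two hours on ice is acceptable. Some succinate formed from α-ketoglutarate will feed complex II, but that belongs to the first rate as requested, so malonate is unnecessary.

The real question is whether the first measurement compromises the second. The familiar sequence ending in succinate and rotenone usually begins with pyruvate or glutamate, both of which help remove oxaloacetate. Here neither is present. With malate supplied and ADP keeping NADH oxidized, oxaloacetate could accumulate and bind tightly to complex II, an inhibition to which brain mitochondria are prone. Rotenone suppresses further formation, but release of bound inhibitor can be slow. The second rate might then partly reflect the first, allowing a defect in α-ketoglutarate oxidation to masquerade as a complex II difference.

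Could an addition between the readings rescue the single run? Pyruvate should supply acetyl-CoA to consume oxaloacetate, but the 10 mM α-ketoglutarate stays in the chamber, and nothing given shows that removal would be fast enough. Reasoning leaves that open. The answer is an empirical one: in mouse brain mitochondria, succinate rates after α-ketoglutarate and malate can be lower by around two fifths than after glutamate and malate, even with pyruvate and rotenone present. That suppression can conceal a 20% group difference. Oxaloacetate is the suspected cause, and the evidence is narrow, but a missed line would never be followed up.

The recommended layout is therefore two chambers per animal, or 120 runs, using 0.3 mg of each preparation in total. In the first, add mitochondria, 10 mM α-ketoglutarate with 2 mM malate, and then 2 mM ADP, recording the plateau. In the second, add mitochondria, 10 mM glutamate with 2 mM malate, 2 mM ADP, 1.5 µM rotenone and finally 10 mM succinate, whose plateau is the second number.

On the first few preparations, also add rotenone and succinate at the end of the first chamber. Comparing the two succinate rates will show the suppression in this material without another billed run.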